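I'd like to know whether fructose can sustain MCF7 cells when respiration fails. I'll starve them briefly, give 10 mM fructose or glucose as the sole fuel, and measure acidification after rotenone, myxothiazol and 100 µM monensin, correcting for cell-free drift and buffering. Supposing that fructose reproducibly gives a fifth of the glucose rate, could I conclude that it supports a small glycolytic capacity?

You would be taking a small reading from a general detector as proof of one particular activity. Small readings are where other contributors most easily account for the lot. In some citrate-treated nanoparticle fluids, for instance, an assay finds plenty of iron although little remains in magnetic particles, because dissolved iron and tiny fragments count too.

Your sensor similarly cannot tell acid made from fructose from any other pH change. You could end up describing a backup fuel that the cells barely use.

A fifth would not be enough by itself. Following these drugs, MCF7 cells can show about 15–18% of the glucose value without any sugar, despite your corrections. That probably reflects overestimated acidification or some unidentified acid, and the figure is only a planning guide.

Add wells given only glutamine and only pyruvate, keeping starvation, injections and timing the same. Report fructose beside these floors, with and without subtraction in each independent experiment. Claim a capacity only if it consistently exceeds them, and if the margin is narrow, check that fructose wells release more lactate than glutamine wells.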